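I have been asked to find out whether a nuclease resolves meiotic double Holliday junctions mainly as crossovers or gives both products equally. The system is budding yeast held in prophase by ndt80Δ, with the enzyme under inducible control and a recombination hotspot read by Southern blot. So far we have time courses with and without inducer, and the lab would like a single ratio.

What else is making products while my enzyme works? The arrest doesn't halt double-strand breakage, so new intermediates keep turning into noncrossovers. If the enzyme cuts those too, which is likely though unproven, induction changes the very background I would be subtracting. I could end up calling an even-handed nuclease crossover-specific.

Removing Sgs1 from the outset is no solution, since I need it for efficient formation of the proper junctions. The order has to be normal accumulation, then break shutoff, then induction.

With Rec104 tagged for anchor-away, I can add 1 µg/mL rapamycin once 80–85% of cells are fully synapsed, near hour seven. Breaks should fade by about hour eight. I'll only induce then if a rapamycin-only pilot shows junctions, crossovers and noncrossovers have all leveled off. Failing that, I'll examine depletion and delay.

My ratio will be the crossover gain divided by the noncrossover gain, from induction to hour twelve, within the depleted and induced culture. Near one means unbiased. It will describe cutting of stored junctions, without establishing the enzyme's contribution to ordinary meiosis.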